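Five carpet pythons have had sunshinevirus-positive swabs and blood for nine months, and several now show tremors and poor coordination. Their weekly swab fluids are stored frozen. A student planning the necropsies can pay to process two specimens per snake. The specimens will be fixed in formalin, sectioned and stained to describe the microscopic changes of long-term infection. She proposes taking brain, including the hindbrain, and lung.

Question 1. Sampling the diseased organs is usual, but when does it fail?

It fails when culturing sunshinevirus months into infection, because damaged brain and lung seldom yield virus. Culture calls for a filtered high-load swab and pooled liver and kidney.

Question 2. Does that problem arise here?

It does not. Her specimens are for stained sections, so nothing needs to grow.

Question 3. What should she collect?

She should take brain and lung as proposed, examining the hindbrain for lesions and the lung for inclusions.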